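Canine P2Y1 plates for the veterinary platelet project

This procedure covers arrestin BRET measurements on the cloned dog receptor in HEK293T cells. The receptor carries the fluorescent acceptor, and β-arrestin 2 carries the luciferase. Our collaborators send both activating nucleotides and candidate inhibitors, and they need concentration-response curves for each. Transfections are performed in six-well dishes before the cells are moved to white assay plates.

1. Prepare seven receptor doses in half-log steps from 1 to 1,000 ng, each with 100 ng arrestin and enough empty vector to match total DNA. Do not default to surplus receptor, whose spontaneous activity can load it with arrestin and hide stimulation completely. The dog construct needs its own screen because the evidence for this effect is narrow.

2. Expose every batch separately to vehicle, 10 µM ADP and 1–10 µM MRS2500 for 15 minutes. The inverse agonist distinguishes arrestin that is already recruited from a failure to recruit.

3. Compute ΔBRET as the treated acceptor/donor ratio minus the vehicle ratio. Include donor-only cells so that a raised baseline is visible.

4. Record two working doses. Activators need the one with the best reproducible ADP increase, usually a low dose. Inverse agonist curves need high expression, which supplies basal signal to suppress.

5. Verify stable donor counts, since changing arrestin levels would confound the choice.

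6. Recheck the baseline with 0.2 U/mL apyrase, because cells release nucleotides. This neither excludes local release nor substitutes for reducing receptor.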